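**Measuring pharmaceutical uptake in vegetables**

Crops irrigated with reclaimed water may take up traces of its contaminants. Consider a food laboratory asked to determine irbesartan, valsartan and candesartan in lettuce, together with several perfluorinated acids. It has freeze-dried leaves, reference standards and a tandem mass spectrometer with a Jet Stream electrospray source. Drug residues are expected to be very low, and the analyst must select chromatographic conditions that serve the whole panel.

Begin with 1 mM ammonium fluoride as the additive. Convention favors 0.1% formic acid for analytes detected as [M+H]+, but most sartans can respond approximately ten times as strongly with fluoride on this source. Recovering that factor by concentrating leaf extracts would also concentrate interferences. Perfluorinated acids, detected as [M−H]−, typically change by well under half, so the drugs govern the selection.

The mechanism is unsettled, and the evidence covers only one source design. Verify the advantage locally by making replicate 2 µL injections of a 5–10 ng/mL standard with each additive, diluting further if the response saturates. Rinse the system thoroughly between eluents and use generous acquisition windows, since retention depends on pH. Express each compound's enhancement as its average fluoride peak area over its average formic acid peak area. Confirm that the weaker transition now reaches a signal-to-noise ratio of 10 at a lower concentration.

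Finally, assess the lettuce matrix using 100 × (spiked extract area − unspiked extract area) / solvent standard area. Aim for 80–120%, and include labeled surrogates in every sample.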